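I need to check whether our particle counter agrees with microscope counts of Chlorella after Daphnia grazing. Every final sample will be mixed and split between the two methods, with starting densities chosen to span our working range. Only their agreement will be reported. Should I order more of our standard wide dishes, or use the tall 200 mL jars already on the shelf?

Swapping containers changes the space that a grazer swims in, and that can change its feeding. Daphnia clear less when water is deep for its width, probably because they move less and meet fewer cells. The jars may well leave more algae uneaten.

To mislead me, though, that difference would have to fall unequally on the things I'm comparing. Both methods will read the same sample, so any extra cells are there for both to count. My spread of starting densities covers the range regardless.

I'll use the jars we have, split each sample as planned, and plot the difference between paired counts against their mean.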